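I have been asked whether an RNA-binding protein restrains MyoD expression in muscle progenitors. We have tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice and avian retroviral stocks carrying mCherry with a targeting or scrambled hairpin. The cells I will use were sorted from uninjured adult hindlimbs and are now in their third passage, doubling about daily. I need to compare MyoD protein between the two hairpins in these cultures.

A hasty write-up would call this a quiescence test. That would require uninjured TVA mice, where repeated tail-vein doses of concentrated RCAS can label enough satellite cells despite favoring dividing ones. Three-week controls should be over 95% Pax7+ and under 5% MyoD+, so extra MyoD and labeled fibers signal activation. Labs report mixed success, so I would pilot that.

My cells double daily, however, so they suit the vector and have no resting state to protect. I will infect the dishes as usual, confirm knockdown, and compare MyoD in mCherry+ cells.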